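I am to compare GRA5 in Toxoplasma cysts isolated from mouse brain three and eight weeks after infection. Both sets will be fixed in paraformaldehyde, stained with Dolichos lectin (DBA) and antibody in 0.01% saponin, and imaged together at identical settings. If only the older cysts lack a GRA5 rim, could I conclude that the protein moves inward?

Microscope drift is the obvious worry, but the shared session covers that. What bothers me is the long soak before measurement, because preparation can remove a loosely bound component unnoticed. A kinase complex isolated on beads probably loses its bound ADP that way, making its regulators seem unimportant.

Here saponin could remove GRA5, and I would credit the loss to development. In cultured cysts, sensitivity rises with age, and continuous 0.01% saponin mimics relocalization. Brain cysts are untested, so I could conclude nothing yet.

I'll split each age, giving one portion 0.01% saponin for 10 minutes and then only detergent-free buffers. A rim that survives this but vanishes with continuous saponin would point to extraction. Since the pulse leaves cultured day 1 to 3 walls unstained by DBA, I can't assume good access, and I'll keep the continuously treated portion for viewing the wall.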